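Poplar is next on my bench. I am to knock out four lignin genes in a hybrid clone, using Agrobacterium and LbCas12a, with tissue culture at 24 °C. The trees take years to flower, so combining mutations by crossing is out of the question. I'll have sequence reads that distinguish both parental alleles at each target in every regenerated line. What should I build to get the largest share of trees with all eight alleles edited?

The easy build is a short repeat-spacer array, leaving Cas12a to separate the guides. I can't assume strong expression will make that sufficient. In stably transformed rice, an array carrying only end ribozymes can edit badly even with its own strong Pol II promoter.

My lead design will therefore have two features: a Pol II cassette just for guides, and a hammerhead and an HDV ribozyme around each of the four crRNAs. In rice, the pair brings four-target editing close to fully biallelic, while either feature alone does less well. That order rests on one set of guides, and the reason for it is unknown. I'll join the units in tandem by Golden Gate.

The benefit is established for Agrobacterium-transformed japonica with callus at 32 °C. I have a different species and a cooler room, and results aren't consistent between labs anyway. I need my own comparison.

First, I'll clone exactly the same spacers into the lead design and the compact array, since changing guides could change the winner. Next, I'll transform them side by side, aiming for 30–60 independent lines apiece. Then I'll genotype every target and confirm by sequencing. My score is the number of lines with all eight alleles edited divided by the number genotyped. Counting any edit would flatter trees I can't use.

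The lead design is bigger. If size becomes limiting, the fallback is one transcript for nuclease and guides, using a plain array with an extra direct repeat at the end. Even in rice, that gives at best about half of lines edited at four sites, monoallelic edits included, so I'd rather find the room.

If both constructs score badly, I'll test guides individually and check the nuclease and culture temperature. If the lead design is clearly better, I'll adopt it. If the array is level or ahead, the array stays.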